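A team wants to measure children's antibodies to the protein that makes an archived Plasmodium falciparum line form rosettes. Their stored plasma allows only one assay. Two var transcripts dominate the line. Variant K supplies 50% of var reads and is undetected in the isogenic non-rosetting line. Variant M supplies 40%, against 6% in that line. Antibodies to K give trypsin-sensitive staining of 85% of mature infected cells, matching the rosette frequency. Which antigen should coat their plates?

Most people would order K, because it is exclusive to the rosetting line and its staining matches the phenotype.

**Question 1. Why is that choice premature?**

It assumes one PfEMP1 per cell. If cells display two, selection for rosetting enriches both, and a passenger passes the same checks as the adhesin. A true adhesin can also be transcribed weakly in non-rosetting parasites, so M remains a candidate. Choosing wrongly would spend the plasma on an unrelated protein.

**Question 2. What should the team do first?**

They should test both variants together, since extra constructs cost less than a second immunization campaign.

1. Keep every abundant, enriched transcript. Annotate head structures to rank candidates without excluding any.
2. Make each NTS-DBLα, plus each adjacent CIDR as a comparator and second immunogen. Postpone downstream domains.
3. Incubate uninfected erythrocytes with each protein, starting at 100 µg/ml for an hour on ice. Measure binding by flow cytometry with known rosetting and non-rosetting NTS-DBLα controls.
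4. Raise IgG against each NTS-DBLα. Compare rosette disruption at 0.1–100 µg/ml for an hour at 37°C, alongside IgG against an irrelevant variant.
5. Stain both lines with every antibody. Stained fractions p and q must overlap by at least p + q − 1. Separate co-display from cross-reactivity using CIDR antibodies, cross-adsorption and two-color staining. This check matters because evidence for co-display is thin and may reflect culture adaptation.

**Question 3. How do the results decide the antigen?**

The team should use the variant for which staining, binding and disruption agree. Failure in both functional assays points to a passenger, but failed disruption alone is inconclusive, because antibodies to real binding domains sometimes do not block. If neither protein binds, they should check folding and try other domains. Rosettes that survive 5 µg/ml trypsin for five minutes suggest another adhesin family.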